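Dear student,

It is easy to conclude, wrongly, that the implantation signal LIF cannot help certain mutant mice with deficient uterine glands. Given on the usual day, it fails. But their weak progesterone response makes the uterus receptive late, and an injection timed by the mutant's own receptivity markers lets embryos attach.

Something similar happens when fishing for rare sugar-binding proteins displayed on phage. Enrichment can be so gradual, perhaps owing to weak binding and slow growth, that the customary rounds yield nothing. Following a known binder through the procedure tells you how many rounds to allow.

In each case, habit tests the system before it is ready, and a separate measure of progress supplies a better schedule. That brings me to your project.

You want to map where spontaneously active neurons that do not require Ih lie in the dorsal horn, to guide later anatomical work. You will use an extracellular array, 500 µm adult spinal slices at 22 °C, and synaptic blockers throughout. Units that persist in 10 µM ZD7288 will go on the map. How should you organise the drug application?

You are selecting cells for failing to respond, so anything merely late will be selected too. Degree of block is your equivalent of uterine readiness or phage enrichment. Score before it is complete, and your map will include neurons that do require Ih. Unlike the LIF injection, though, your treatment needs to be prolonged, and postponing it would achieve nothing.

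In such slices, ZD7288 can take 70–90 minutes to abolish most of the current, probably in part through slow access to deep cells. That estimate is thinly supported, so let Ih be your marker. Voltage-clamp a few neurons at matching depth, temperature and flow, stepping from −60 to −130 mV for 1.5 seconds, and find when block settles near completion. If you cannot, apply the drug for 90 minutes and build your map from the final five.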